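Would you try a viability dye on cells you had already killed? Coral biologists do. Symbiotic algae that were alive when put into formalin reportedly still shut out trypan blue, while those that died earlier admit it. Nobody knows why, but it shows that destroying a cell need not destroy the particular thing a test reads. That brings me to your proposal.

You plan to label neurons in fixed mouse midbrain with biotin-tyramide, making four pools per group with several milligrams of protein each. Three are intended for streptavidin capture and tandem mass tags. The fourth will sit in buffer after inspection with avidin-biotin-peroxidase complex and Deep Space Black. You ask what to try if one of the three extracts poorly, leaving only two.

Your tally omits a sample because of what has been done to it. Those blackened sections look as finished as the preserved algae, yet the beads require only their covalently attached biotin. Settling for two replicates, or starting another mouse, would overlook it.

The algae can't tell us how to recover that tag, but we know that sections stained this way remain usable for your proteomics after hot SDS lysis, probably because avidin loses its grip. Bring in the fourth pool from every group, ideally from the outset. Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and heat for an hour at 99 °C. Equalize protein, capture at 2% SDS, and note which channels hold stained tissue so that you can confirm they match their unstained counterparts.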